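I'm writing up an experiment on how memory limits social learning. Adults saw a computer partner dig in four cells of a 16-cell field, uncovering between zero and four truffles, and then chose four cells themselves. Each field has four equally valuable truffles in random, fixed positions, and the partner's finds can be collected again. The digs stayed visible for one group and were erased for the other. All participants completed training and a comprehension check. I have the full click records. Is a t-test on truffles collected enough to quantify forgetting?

That test measures the gap but cannot identify it as forgetting. Erasing the digs can lead a minority to dig exactly where the partner did, bare cells included, however well they did in training. They pull down the mean without losing a single location.

Check that partner success is balanced across groups, then plot each person's skipped truffles (M) against repeated bare cells (F).

Most importantly, identify people who match all four digs on at least half the trials where the partner missed something. Lucky matches are rare: remembering two finds and guessing the other picks gives one chance in 91. Also identify those who shun all four on at least half the trials with a find. Compare both proportions between groups, and vary the threshold.

Copiers should err most after the worst demonstrations, whereas people who forget finds will skip truffles even after flawless ones.

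With h demonstrated finds, set p = (4−h)/12 and score expected loss as (1−p)M + pF. Present the gap for everyone, then without copiers. Substantial shrinkage implicates that subgroup, though only descriptively, since erasure affects who joins it. Explaining their behaviour will take separate recall questions about places and outcomes, plus their own account of their aim.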